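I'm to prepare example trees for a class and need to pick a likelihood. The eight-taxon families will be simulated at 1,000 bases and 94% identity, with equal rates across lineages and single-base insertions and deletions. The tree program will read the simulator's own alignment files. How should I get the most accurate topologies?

Long-branch attraction is an unlikely problem with equal rates and so little divergence. I do notice that the analysis accepts its input columns without question, and a model that trusts an earlier step can mistake that step's errors for signal.

Column compression by ClustalW introduces such errors by joining unrelated bases. Even at this identity, it can drop an indel model just below gaps as missing for topology, while sparing its branch-score advantage.

For that to happen, though, something has to guess the alignment. My files record the true homologies, so there are no wrongly merged columns to explain. I'll do the usual thing and match the model to the generating process, fitting the single-base indel likelihood directly to the files as supplied.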